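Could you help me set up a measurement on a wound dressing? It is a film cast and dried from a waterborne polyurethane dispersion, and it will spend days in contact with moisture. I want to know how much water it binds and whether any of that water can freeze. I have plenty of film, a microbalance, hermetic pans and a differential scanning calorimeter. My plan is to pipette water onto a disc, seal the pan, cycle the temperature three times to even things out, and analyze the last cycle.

Add a soaked sample before you rely on that plan. In surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C, a scan soon after wetting shows no freezing bound water, even down to −60 °C. After a week under water, those films give a peak for it near −45 °C and hold more bound water overall. Their uptake takes days, which a few temperature cycles cannot replace. How far this carries over to polyurethane isn't established, so check your dressing as follows.

1. Punch matched discs from one sheet and record each dry mass.
2. Immerse some in excess water for about a week, keeping the others dry. Weigh spare immersed discs daily.
3. On the day of the scan, weigh a soaked disc and seal it in a pan. Its total water is this mass minus its dry mass.
4. Put a dry disc in another pan and add enough water to give a similar total water content. Seal it and scan it promptly.
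5. Use the same program for both pans, running between −60 and 60 °C at 5 °C/min. Do not turn around at −30 °C, which would miss the acrylics' colder peak even after soaking.
6. Read the cooling curves. Locate the free-water peak, which lies near −20 °C in the acrylics, and look for a separate, colder one.
7. Divide the heat of the free-water peak by water's heat of crystallization at that temperature to obtain the free-water mass. Subtract this from total water to obtain total bound water.

If the cold peak is absent or smaller in the freshly wetted disc, preparation matters for your dressing. If the spares are still getting heavier at loading, do not call the result an equilibrium value.

Since your question concerns water entering a dried film over days, report the soaked disc's result together with its time in water.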